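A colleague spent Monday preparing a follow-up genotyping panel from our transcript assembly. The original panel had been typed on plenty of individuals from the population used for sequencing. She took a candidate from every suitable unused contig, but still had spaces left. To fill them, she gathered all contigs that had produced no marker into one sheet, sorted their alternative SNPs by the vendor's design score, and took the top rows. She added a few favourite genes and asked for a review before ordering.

The sheet of contigs with no marker needs splitting before this goes out. It mixes assays that gave no readable genotypes with assays that worked and showed everyone to be the same homozygote.

An unreadable assay probably had an intron or an unseen variant beneath an oligo, and moving along the contig usually escapes it. A monomorphic assay calls the supporting reads into question. If they contain errors or represent a rare haplotype, the next SNP predicted from them is likely to disappoint too. Sorting by design score misses this, since the score concerns whether the chemistry will work. A space given to a failed contig should return roughly one and a half times as many markers as one given to a monomorphic contig.

She should first recode the old results as failed, monomorphic, polymorphic or probably paralogous, using heterozygosity above about 0.9 to flag the last group. Next she should move failed contigs up beside the unused ones, choosing sites away from the original oligos. Monomorphic contigs get only the leftover spaces. Within groups, she should favour at least three minor-allele reads, preferably from separate individuals, although that untested cutoff will tilt the panel towards common alleles. Her favourite genes must meet the same standard.

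For the forecast, she can multiply the original panel's success rate by the share of working assays that varied. If that comes to a half, she should budget two assays per marker for unused or failed contigs and three for monomorphic ones.

These ratios rest on little evidence, and failures could repeat more often if our species has short exons or very dense variation. When genotypes arrive, she should estimate success and polymorphism separately for each group, attach binomial confidence intervals, and adjust the priorities accordingly.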